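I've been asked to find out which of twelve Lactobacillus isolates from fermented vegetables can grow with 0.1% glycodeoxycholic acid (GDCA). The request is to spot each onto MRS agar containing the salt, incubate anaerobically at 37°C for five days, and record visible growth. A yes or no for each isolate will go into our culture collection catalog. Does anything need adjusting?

I should run the plates as requested, with GDCA at 0.1%. That concentration makes me pause only because it may gradually solidify GAM broth, an effect with just anecdotal backing. If I were taking hourly OD600 readings in that broth, I would tilt pilot tubes to check flow and start with 0.05%. But I'm using MRS agar, which is supposed to be solid, and nothing has to be pipetted from it. Halving the dose would simply answer a different question.

I'll adjust fresh cultures to similar densities and spot equal volumes onto duplicate GDCA plates and bile-free MRS plates. All of them will get five days at 37°C under anaerobic conditions. An isolate must grow on the control before I can call it inhibited. I'll look for actual colonies or a film of cells, so that I don't count precipitate alone as growth, and I'll repeat any ambiguous spots.

The catalog entry will give the medium, dose and incubation time beside each result. I'll pour the 0.1% plates and go ahead.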